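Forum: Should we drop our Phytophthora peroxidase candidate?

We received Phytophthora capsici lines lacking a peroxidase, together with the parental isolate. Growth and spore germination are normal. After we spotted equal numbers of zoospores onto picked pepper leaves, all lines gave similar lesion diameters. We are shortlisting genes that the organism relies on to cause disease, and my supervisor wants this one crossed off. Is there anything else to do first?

**Best answer:** Test the lines simultaneously on attached leaves of several hosts before crossing it off. Pepper, cucumber and Nicotiana benthamiana would make a sensible pilot. In Botrytis, detached tomato can make antioxidant mutants look almost normal although they struggle elsewhere. The evidence is narrow and may not transfer, so include picked pepper alongside attached pepper to check detachment itself.

Use three runs, five plants per host and at least three spots per plant and strain. Keep spore age and germination stage equal. Record the share of spots forming lesions, and express lesion size relative to the parent within each host and run.

Fit strain, host and strain × host, with plant and run as random effects. Where the interaction is supported, give separate host estimates, since pooling could bury a defect.

If one emerges, compare normal plants with matched plants impaired in their oxidative burst. Calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants). An interval above one suggests that host oxidants hold back the mutant particularly. If no defect emerges, call the gene dispensable only in those assays.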